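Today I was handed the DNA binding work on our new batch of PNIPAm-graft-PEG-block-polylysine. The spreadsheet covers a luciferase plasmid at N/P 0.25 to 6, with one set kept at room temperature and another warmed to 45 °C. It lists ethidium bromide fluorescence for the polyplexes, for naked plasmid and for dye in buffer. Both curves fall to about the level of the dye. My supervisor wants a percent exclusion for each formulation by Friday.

Each reading combines bright emission from intercalated ethidium with weaker emission from dye in solution. Polymer lowers the first by covering DNA, but this family can also quench the second by around a quarter. My true floor could therefore sit below dye alone, with accessible plasmid making up the difference. Every replicate would share that error.

The spreadsheet cannot locate that floor, so I can offer only a provisional range until I have run a new plate.

1. Above all, I need a DNA-free partner for every formulation, with identical polymer concentration, dye, buffer and incubation. Partners for the warmed samples must go through 45 °C too.
2. I will read those partners (P) together with the polyplexes (S), naked plasmid with dye (D) and dye alone (B).
3. At each concentration I will work out the quenched fraction, q = 1 − P/B. I cannot simply assume a quarter, since the evidence is slim and the mechanism unsettled. If q is zero within error everywhere, B will do as my background.
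4. Otherwise I will use 100 × (S − P)/(D − B). The denominator keeps B because naked plasmid has no polymer with it.

Would this change my answer? Subtracting B throughout understates the remaining signal by 100 × qB/(D − B) points. If q were 0.25 and D were three times B, an apparent zero would really be 12.5%, which certainly justifies another plate.

Afterward I will check that the corrected curves level off and confirm binding by gel retardation. The subtraction is approximate, since bound polymer may quench differently from free polymer and intercalated dye may be dimmed too. I will label Friday's figures as relative dye accessibility, because they do not give the fraction of plasmid left uncondensed. To learn whether warming makes the particles tighter, I will need light scattering.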